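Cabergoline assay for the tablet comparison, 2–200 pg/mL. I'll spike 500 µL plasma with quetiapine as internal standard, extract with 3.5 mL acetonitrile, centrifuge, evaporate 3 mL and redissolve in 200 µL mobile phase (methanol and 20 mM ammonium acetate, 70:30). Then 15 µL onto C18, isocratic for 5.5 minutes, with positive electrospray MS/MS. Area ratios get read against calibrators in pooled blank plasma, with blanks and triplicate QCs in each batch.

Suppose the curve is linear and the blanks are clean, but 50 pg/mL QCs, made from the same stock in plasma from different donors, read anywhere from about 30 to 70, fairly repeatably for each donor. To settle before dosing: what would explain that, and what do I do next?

A shared stock and repeatable donor-specific errors point to something in each plasma. Acetonitrile removes protein but leaves phospholipids and other small solutes, and evaporation concentrates them along with the drug. Each injection contains extract from about 28 µL of plasma but only about 1.4 pg of cabergoline at this QC level. Co-eluting material can change electrospray efficiency substantially, and a short isocratic run also lets retained lipids emerge during later injections.

Quetiapine corrects this only if it suffers the same proportional change. With different chemistry and retention, it need not. Pooled calibrators all share one matrix, so their curve stays linear, while blanks look clean because suppressing compounds need not produce a signal in the monitored transition. Unequal ionization effects can readily account for errors of 40% in either direction.

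Donor-dependent recovery is the alternative, through trapping in the protein pellet or incomplete redissolution of the lipid residue. Seven volumes of acetonitrile should release the drug fairly consistently, making this less likely, and uniform losses to tube walls would largely calibrate out.

The likeliest explanation is therefore a donor-dependent matrix effect that quetiapine fails to track, and the assay is not ready for dosing. To confirm it, compare at least six donors spiked before extraction, the same extracts spiked afterwards, and neat standards, examining both compounds' areas separately. Variation that persists with post-extraction spiking identifies ionization, while the before-to-after ratio measures recovery. Post-column infusion will locate the suppression. Then switch to isotope-labelled cabergoline, use alkaline ether extraction or mixed-mode solid-phase cleanup, and add a strong column wash. Revalidate in individual plasmas, including lipaemic and haemolysed lots, requiring accuracy and precision within 15% at low and high QCs.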